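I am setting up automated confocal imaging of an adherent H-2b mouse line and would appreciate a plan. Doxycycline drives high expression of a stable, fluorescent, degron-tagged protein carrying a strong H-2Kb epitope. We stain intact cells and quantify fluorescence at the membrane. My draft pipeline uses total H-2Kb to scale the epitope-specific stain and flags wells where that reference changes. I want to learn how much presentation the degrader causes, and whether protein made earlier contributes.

Remove both the scaling and the flag. Class I molecules need suitable peptides to exit the endoplasmic reticulum and survive at the surface, and these peptides can be in short supply. Your degrader releases many hours' worth of antigen quickly, so total H-2Kb may really increase. Scaling would divide your induction by that increase, and flagging could discard successful wells.

1. Plate the tagged line, parental cells and a line expressing untagged antigen. Give each vehicle or degrader under matching doxycycline conditions. Untagged antigen should change in neither abundance nor presentation.
2. Sample at 0.5, 1, 2, 4, 8 and 24 hours. Presentation may peak around two hours and wane as the store empties.
3. Measure antigen fluorescence, specific complex, total H-2Kb and total H-2Db, using allotype-specific antibodies. Hold exposure and segmentation settings constant, and define the membrane with an independent stain.
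4. Subtract the membrane signal of stained parental cells from the specific signal. Calculate the degrader-dependent percentage as 100 × (1 − vehicle/degrader). Plot the two totals separately.
5. Interpret the controls together. More H-2Kb with steady H-2Db, seen only with degradable antigen, supports added peptide supply. More class I in parental cells indicates an antigen-independent drug effect. If both allotypes increase only in expressing cells, look into additional epitopes or consequences of losing the protein.
6. To test stored protein, induce, withdraw doxycycline, confirm that the transcript has fallen, and then add degrader. Compare this with wells where induction and degradation start together, giving each arm its own vehicle control. A response after withdrawal implicates the existing pool.

Do not make a rising total a requirement either. The evidence for it is slim, and peptide limitation is an inference. Scarce antigen, weak binding or an already saturating peptide supply could leave it flat, so measure the size in your line.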